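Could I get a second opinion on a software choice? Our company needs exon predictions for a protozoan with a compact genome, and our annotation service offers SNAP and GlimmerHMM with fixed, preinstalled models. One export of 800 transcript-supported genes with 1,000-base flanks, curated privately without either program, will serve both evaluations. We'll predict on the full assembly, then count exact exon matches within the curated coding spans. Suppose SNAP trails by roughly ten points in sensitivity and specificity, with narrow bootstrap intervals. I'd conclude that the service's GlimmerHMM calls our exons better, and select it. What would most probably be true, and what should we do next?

The natural reading is that GlimmerHMM really does call these exons better. Could SNAP be just as good and still lose by ten points? I would need something in the evaluation that penalizes it alone.

Could the flanks do that? In a compact genome, 1,000 bases will often reach into neighboring genes. If the export were used for training, those genes could be learned as noncoding sequence. But the models are fixed, so nothing is learned from it. Correct predictions in the flanks cannot count as false positives either, because scoring stays within the curated coding spans. Predicting on the full assembly also avoids artificial sequence ends.

Does the reference favor one program? I see little room for that. It has transcript support and was built without either tool. It may lean toward well-expressed genes, but I doubt that would reverse a gap this large across 800 genes.

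What if SNAP's installed model comes from a poorly matched species? That is quite plausible, and a retrained SNAP might do much better. Does it change the decision? No, because you are choosing between the models the service offers, and your conclusion says exactly that.

Could bookkeeping create the gap? A difference in whether stop codons are included would shift terminal exons by three bases. Nothing here suggests that, and ordinary conversion to a common coordinate convention takes care of it.

Most probably, then, the service's GlimmerHMM really is the better exon caller for genes like your curated set. I am fairly confident of this. Run the comparison as planned, and if that gap appears, select GlimmerHMM and proceed with the annotation.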